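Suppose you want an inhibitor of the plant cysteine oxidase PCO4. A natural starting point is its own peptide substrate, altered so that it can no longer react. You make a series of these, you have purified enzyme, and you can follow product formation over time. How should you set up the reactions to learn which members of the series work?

Add candidate and substrate to the enzyme together, and treat preincubation as a separate condition. Habit says to give an inhibitor a head start, but a few minutes alone with an unreactive mimic can make PCO4 several times faster, enough to disguise inhibition as activation. Your vehicle control waits just as long but meets no mimic, so it corrects none of this. Divide each rate by the vehicle rate for the same order, and choose simultaneous-addition ratios clearly below one. This is established for just one enzyme, so with its relatives, try both orders first.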